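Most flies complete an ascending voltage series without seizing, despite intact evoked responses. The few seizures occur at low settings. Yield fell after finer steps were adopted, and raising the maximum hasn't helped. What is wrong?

Most likely the series itself is suppressing the seizures. Subthreshold trains can apparently protect against later ones, even with five-minute rests, and with finer steps a fly receives more of them. That would explain why flies seize early or never, and why a higher maximum doesn't help. Intact evoked responses show that the pathway still conducts, but say little about whether it can still seize.

To check, randomly assign fresh flies, ten to twenty per group, to the current series or a short one ending at the same maximum. Start the short one at about one and a half times the old threshold, and compare the fraction seizing. If flies started high seize at voltages that the others pass through quietly, the schedule is responsible. Another group, left mounted for as long as the skipped steps take before starting high, will separate earlier shocks from time on the rig. Check each genotype and its matched control, since some may be strongly affected and others not at all.

If the high start restores your yield, use it with the fraction seizing as your outcome, though it can't resolve thresholds below its first step. For those, the cleanest fix is one train per fly. Start near the expected threshold, then go down a step for the next fly after a seizure and up a step after a failure, using steps of about 10 to 15%. Around 20 to 30 flies per group should give a usable estimate of the voltage at which half seize. If you need individual thresholds, return to three or four coarse steps with at least five minutes between trains, but trust them only if they agree with the single-train estimate, as even longer rests may not remove the effect.

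If flies started high also fail, check the train next, since single pulses can work even when the train is inadequate. Confirm the output on an oscilloscope under load, in case another setting changed with the steps. Typical settings are 0.5 ms pulses at 200 Hz for 300 ms. Then clean or replace the stimulating electrodes, check their depth, and run a bang-sensitive mutant as a positive control. If that seizes readily but your flies don't, try a 400 to 500 ms train.

Don't count the existing nonseizing flies as having high thresholds or pool them with the older data, because their stimulation histories differ. Report the responders' voltages separately, as a selected subset.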